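A weak signal from hard-spun brain extract might suggest that a mouse holds little extractable amyloid aggregate. Yet a model with loose plaques can rank lowest after ultracentrifugation and highest after a moderate spin, probably because the stronger spin removes plaque fragments. Any preparation that sorts material also decides what gets counted.

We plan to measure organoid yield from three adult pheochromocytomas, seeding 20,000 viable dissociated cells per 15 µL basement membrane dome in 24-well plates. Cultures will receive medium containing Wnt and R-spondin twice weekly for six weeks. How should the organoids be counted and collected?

Choosing where to look also sorts a sample, and objects concentrated elsewhere drop out of the total. Counting only domes would be like assaying only supernatant, and could make a productive donor look barren. Here the sorting comes from migration: on limited evidence, organoids emerge outside the dome from about day 14, while cells inside contract into a dense cluster.

1. Tile the whole well at 4× at plating and weekly, recording the dome's original outline.
2. Feed gently by hand, inspecting medium before discarding it.
3. Count organoids inside and outside, using one size threshold. Exclude dense clusters and plated aggregates.
4. Collect the medium and floor rinse before dissolving the dome. Keep clusters separate, then rescan the well.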